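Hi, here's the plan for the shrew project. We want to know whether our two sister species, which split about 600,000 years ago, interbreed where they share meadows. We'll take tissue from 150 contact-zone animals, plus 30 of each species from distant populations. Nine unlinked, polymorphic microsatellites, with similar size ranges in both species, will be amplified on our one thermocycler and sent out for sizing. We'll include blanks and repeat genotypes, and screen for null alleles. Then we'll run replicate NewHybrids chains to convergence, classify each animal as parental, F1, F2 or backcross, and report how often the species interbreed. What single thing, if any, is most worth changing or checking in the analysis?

Your blanks, repeat genotypes and null-allele screen cover the main ways that genotyping could create or hide hybrids, and replicate chains should expose poor convergence. One thermocycler only affects how long 210 animals take. Distant reference populations may differ somewhat from the local parentals, but they are a sensible way to avoid references that are themselves admixed.

The harder issue is how much ancestry information the nine loci carry. Species that split 600,000 years ago can retain many shared alleles, and microsatellites also mutate to the same lengths independently. Similar size ranges don't prove that allele frequencies are similar, but they give you no reason to expect diagnostic markers. Even with nine fully diagnostic loci, a first backcross carries on average only four or five alleles from the other species. With shared alleles, that signal can be indistinguishable from a pure animal with an unusual genotype, and F2s are similarly hard to place.

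Your chains could therefore agree perfectly while backcrosses are called parental, or some parentals are called hybrids, with the priors settling the ambiguous cases. If interbreeding is rare, just a few such errors among 150 animals could dominate your estimate. That is a real risk with this panel, and none of your present checks would reveal it.

The one thing I would add is a test of assignment accuracy on simulated animals of known class. Use your reference allele frequencies to generate both parentals, F1s, F2s and both backcrosses, in samples of 150 with hybrids realistically scarce, and run them through NewHybrids with your intended settings and probability threshold. This needs no more bench work, although it will be somewhat optimistic because the references are small and distant. Report only the classes it recovers reliably, pooling hybrid classes if necessary. If it cannot separate hybrids from parentals, you will need more informative markers before quoting a frequency.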